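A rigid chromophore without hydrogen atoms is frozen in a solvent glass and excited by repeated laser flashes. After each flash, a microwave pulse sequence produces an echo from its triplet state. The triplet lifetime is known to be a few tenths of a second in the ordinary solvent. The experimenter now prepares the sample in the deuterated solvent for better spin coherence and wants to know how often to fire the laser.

Independent decay routes add, so 1/τ = k_intrinsic + k_matrix. Solvent deuteration can reduce the second term even for a hydrogen-free solute, giving τ_D = 1/(1/τ_H − Δk). Removing about 1 s⁻¹ from 4 s⁻¹ lengthens the lifetime by a third, so the old value understates carryover.

Survival between flashes is exp[−1/(fτ_D)]. Keeping it below r requires f ≤ 1/[τ_D ln(1/r)]. Start with τ_D ≈ 1.4τ_H. Because that estimate is thinly supported, remeasure the slow, thermalized signal decay in the new glass over at least five lifetimes, then reset f.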